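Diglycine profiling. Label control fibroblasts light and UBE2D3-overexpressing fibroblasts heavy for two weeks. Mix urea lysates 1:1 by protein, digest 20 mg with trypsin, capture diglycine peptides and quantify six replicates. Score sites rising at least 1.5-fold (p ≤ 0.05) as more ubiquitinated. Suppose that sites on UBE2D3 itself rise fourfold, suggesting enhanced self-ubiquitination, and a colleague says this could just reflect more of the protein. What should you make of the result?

I start with what the heavy-to-light ratio measures, which is the amount of a modified peptide in one lysate relative to the other. That is the amount of the protein multiplied by the fraction modified at that site. Mixing 1:1 by total protein equalises the overall input, but it does nothing to equalise UBE2D3, which was deliberately raised in the heavy cells.

How much extra protein would explain the result? Fourfold overexpression would account for all of it with no change in the fraction ubiquitinated, and that is an entirely ordinary level of overexpression. With twofold more protein, modification per molecule would have doubled, whereas with tenfold more it would have fallen to 40% of control. The 1.5-fold threshold and the p-value cannot separate these cases, since an abundance effect would reproduce across all six replicates. UBE2D3 can ubiquitinate itself, but that plausibility doesn't tell me whether each molecule does so more often.

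I would also check which peptides carry the sites. The UBE2D family members are very similar, so shared peptides include contributions from unchanged relatives. That could compress the ratios substantially, and correcting a shared modified peptide against a unique unmodified one could falsely suggest reduced modification.

So I side with the colleague: the result shows about four times as much ubiquitinated UBE2D3, assuming the peptides are unique, but does not establish enhanced self-ubiquitination. Increased abundance is the likeliest explanation for much or all of it. I would measure unmodified UBE2D3 peptides in the same mixed digest before enrichment and divide each site ratio by that protein ratio, applying the same correction to other hits. A corrected ratio near one means simply more protein. A ratio clearly above one means more modification per molecule, and attributing that to the enzyme's own activity would need a comparison with the catalytically inactive C85A mutant at matched expression.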